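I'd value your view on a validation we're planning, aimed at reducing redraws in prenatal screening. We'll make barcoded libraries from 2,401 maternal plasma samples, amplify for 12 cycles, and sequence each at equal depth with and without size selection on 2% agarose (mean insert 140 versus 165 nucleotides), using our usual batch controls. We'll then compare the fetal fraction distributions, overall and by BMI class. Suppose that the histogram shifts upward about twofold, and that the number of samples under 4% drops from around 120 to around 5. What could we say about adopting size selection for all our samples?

One thing a histogram could conceal is a minority whose fetal fraction falls. The numbers limit how serious that could be: with only about five samples under 4% afterwards, at most five of 2,401, or 0.2%, can have been pushed below the cutoff, and those are more likely to have started very low. Falls above the cutoff remain possible, but they would require fetal fragments to lose their usual size difference, roughly 143 against 166 bases, or a misplaced gel cut. Both should be uncommon. Your data are already paired, so plotting each selected value against its unselected one will settle this.

The other question is whether discarding most of the library leaves too few distinct molecules. A few nanograms of cell-free DNA contains roughly 10–30 billion fragments. If 10% become library and 10–20% of those are in the selected range, you retain roughly 100–600 million, against perhaps 10–25 million reads. Amplifying before selection also protects against random recovery losses. Duplicates may rise modestly, but counting noise grows only with the square root of lost reads, so you would need to lose about three quarters of your unique reads to cancel a doubled fetal fraction.

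Your result would therefore support adopting size selection across the board. Low-fraction samples would fall from about 5% to 0.2%, avoiding roughly 115 redraws per 2,401 patients. I would expect the greatest absolute benefit in the higher BMI classes, where low fractions are concentrated, and a stronger aneuploidy signal at equal depth in most other samples. Before switching clinical reporting, confirm the paired gains, check the fetal fraction scale against chromosome Y, and verify calling on known positive and negative samples with a size-selected reference set, since the distributions alone don't measure diagnostic accuracy.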